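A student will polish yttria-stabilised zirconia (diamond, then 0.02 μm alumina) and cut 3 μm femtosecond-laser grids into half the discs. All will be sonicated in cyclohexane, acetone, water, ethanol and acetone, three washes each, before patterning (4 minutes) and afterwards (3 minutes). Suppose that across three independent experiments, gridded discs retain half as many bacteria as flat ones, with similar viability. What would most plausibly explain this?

I recognise this preparation as essentially metallographic polishing followed by solvent degreasing. It relies on a dense surface that tolerates the solvents and does not trap much abrasive. Soft metals can embed particles and porous materials can hold them, but fully sintered zirconia is hard, dense and chemically resistant, so it suits the method well.

I still wonder about the alumina, because these solvents will not dissolve it and sonication removes 20 nm particles imperfectly. Both groups get the same polish and washes, although the laser could strip residue from its tracks. For that to halve retention, alumina would have to cover a substantial part of the flat discs and hold bacteria much more strongly than zirconia does. After this much cleaning I would expect scattered traces, and both materials are fairly inert oxides that acquire a film of adsorbed molecules in culture medium. That makes residue an unlikely explanation for a twofold difference.

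Could the laser have changed the material itself? Zirconia can undergo a phase change or lose some oxygen, but femtosecond pulses limit heat damage, and the second cleaning removes loose debris. Similar viability also argues against a toxic surface. Wettability may change and contribute, though that is partly a consequence of the texture.

Then I compare sizes. A bacterium is roughly a micrometre across, so a 3 μm grid, with the finer roughness that ablation leaves, reshapes the surface on the scale of cells and small clusters. Grooves can shelter bacteria in some geometries, but narrow ridges and rough walls can also reduce close contact and interrupt cluster growth.

Given the observed direction, I think the likeliest explanation is that the laser-made topography reduces stable attachment, so fewer bacteria stick or more leave during rinsing. I would describe it as reduced retention for this organism and these conditions, with no evidence of killing.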